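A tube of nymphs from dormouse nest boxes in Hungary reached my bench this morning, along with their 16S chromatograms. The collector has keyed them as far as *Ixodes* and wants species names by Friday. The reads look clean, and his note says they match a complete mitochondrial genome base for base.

That genome could be misnamed. JN248424.2 says *I. ricinus*, yet its 16S matches *I. acuminatus*, so perfect identity settles little.

I'll first check that every plausible dormouse tick has 16S references, because a missing species raises no competing hit. Then I'll align the exact amplicon from several independently identified vouchers per species with the reads and that genome, and build a bootstrapped maximum-likelihood tree. If the genome falls outside its named species, I'll shelve it pending verification. Friday's names stay provisional unless COI and morphology agree.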